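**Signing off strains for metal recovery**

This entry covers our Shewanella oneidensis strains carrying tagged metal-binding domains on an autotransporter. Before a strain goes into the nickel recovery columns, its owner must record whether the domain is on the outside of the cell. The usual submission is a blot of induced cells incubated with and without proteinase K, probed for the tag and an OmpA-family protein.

A quick sign-off could count internal digestion as display. In fusion-stressed E. coli, OmpA can largely survive while soluble periplasmic proteins nearly halve. Evidence for Shewanella is lacking, so check each strain.

1. Probe the submitted samples for protease-sensitive periplasmic SurA, because leakage depends on the construct.
2. Calculate treated/untreated for tag and SurA, so that their losses are comparable.
3. Require clearly greater tag loss across replicates, because leakage alone can explain equal losses.
4. Stain unpermeabilized cells before signing, because this locates the domain independently of digestion.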